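# *Bacillus subtilis* LigD detectably releases 5′-dRP from a UDG/APE1 gap only when it can fill the gap

A repair enzyme with several activities can look inactive when an assay isolates one of them by withholding what another needs. Treating uracil-containing DNA with uracil-DNA glycosylase (UDG) and the endonuclease APE1 leaves a one-nucleotide gap beside a 5′-deoxyribose phosphate (dRP). On this substrate, purified *B. subtilis* LigD, a combined polymerase, dRP lyase and ligase, releases no detectable dRP without a nucleotide to fill the gap, even with Mn²⁺ present. Because lyase chemistry needs neither metal nor nucleotide, it is tempting to omit both. Doing so blocks filling and gives a false negative.

The likely reason is that LigD needs the upstream 3′ end to abut the downstream duplex. Alternatively, APE1 left in the reaction may shield the site until synthesis displaces it.

Either way, supply Mn²⁺ and the nucleotide that pairs with the gap's template base. With a template G, conditions that work are 57 nM LigD, 0.53 nM 3′-radiolabelled DNA, 0.64 mM MnCl₂ and 10 µM dCTP or CTP for 30 minutes at 30°C. Expect partial release, roughly half to two-thirds, with CTP giving more and favouring sealing. Do not substitute free dideoxy-CTP, which is inserted poorly and supports little release. Stabilise the remaining dRP with 100 mM fresh NaBH₄ on ice, resolve by urea-PAGE, and count sealed products as well as unsealed ones that have lost dRP. Sealed product is the same length as uncut starting DNA, so compare with a no-LigD lane.

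If you need to assay without synthesis, a pre-filled nick is a workable alternative. Anneal two adjacent strands to a template, leaving no gap, with an extra, unpaired, 5′-phosphorylated deoxyuridine on the 3′-labelled downstream strand. UDG alone converts this into a dangling dRP. LigD releases it without metal or nucleotide, although Mn²⁺ improves release.

The dependence on filling is known for one gapped sequence with UDG and APE1 present. It isn't established for other sequences, APE1-free gaps, more enzyme, longer incubations or other LigDs. Omitting metal and nucleotide remains reasonable for DNA polymerase β, which can act on unfilled gaps.

For another enzyme that can fill gaps, run the gapped substrate with Mn²⁺, with and without the templated dNTP, using 10 µM as a starting point to adjust. Much more release with nucleotide, counting sealed products, means that the nucleotide-free assay under-reports that enzyme.

For *B. subtilis* LigD on a UDG/APE1 gap, include Mn²⁺ and the templated nucleotide from the start.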